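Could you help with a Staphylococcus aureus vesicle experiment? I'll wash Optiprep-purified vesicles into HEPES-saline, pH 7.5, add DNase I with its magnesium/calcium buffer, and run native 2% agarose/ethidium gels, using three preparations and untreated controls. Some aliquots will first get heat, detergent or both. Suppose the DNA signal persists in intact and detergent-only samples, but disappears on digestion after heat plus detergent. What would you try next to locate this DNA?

The first thing to consider is whether the DNase was working in the samples where DNA survived. Digestion after heat plus detergent shows that the enzyme works in your buffer with vesicle material and detergent present. A heat-sensitive inhibitor remains possible, but it would have to survive gradient purification and washing, then suppress essentially all the added enzyme. With magnesium and calcium supplied, that is unlikely. A little linear plasmid spiked into unheated samples would settle it within your next run.

The more useful question is why detergent alone fails to expose the DNA. Staphylococcal vesicle membranes may resist mild detergent until warmed, or the DNA may be wrapped in protein that heat unfolds. Either is plausible, so the pattern shows shielding without yet placing the DNA in the lumen. Your heat-only aliquot helps here: continued protection would favour a detergent-sensitive barrier as part of the explanation.

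Many S. aureus strains also carry prophages, whose capsids resist detergent and DNase but open with heat. Because they package so much DNA, modest contamination could matter. Intact heads are denser than vesicles, however, so well-resolved light Optiprep fractions should exclude most of them. Extracted phage DNA would typically run as a large band of around 40 kb on a low-percentage gel, which your 2% gel cannot size.

I would next treat with proteinase K, with and without detergent, then inhibit or remove the protease without heating and add DNase, including the plasmid spike. Digestion after protease alone would indicate external, protein-shielded DNA. Digestion only after protease plus detergent would support protein-associated DNA inside a membrane. If it resists both, check whether the detergent actually dissolves the vesicles, and look for capsids by electron microscopy. Finally, refloat DNase-treated vesicles and see whether the DNA tracks with a membrane dye. My working reading is genuinely protected, vesicle-associated DNA, probably internal.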